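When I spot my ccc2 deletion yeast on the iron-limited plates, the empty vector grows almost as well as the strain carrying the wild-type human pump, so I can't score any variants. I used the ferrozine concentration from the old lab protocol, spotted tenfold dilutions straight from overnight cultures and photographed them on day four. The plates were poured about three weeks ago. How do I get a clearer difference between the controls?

Most likely the plates aren't limiting enough, and heavy spots plus four days' growth let the empty vector catch up. Titrate the ferrozine using just your two controls.

- Pour fresh plates at 0.5, 1 and 2 mM ferrozine, buffered with 50 mM MES at about pH 6. Include 1 mM ascorbate, added after cooling, because ferrozine binds ferrous iron. Ascorbate oxidises, so use them within a few days.
- Keep copper low, at 1 µM or less, since excess loads Fet3 without the pump. Yeast nitrogen base lacking iron and copper gives the best control. With that, try adding back about 50 µM ferrous ammonium sulfate at 1 mM ferrozine.
- Wash log-phase cells in water, adjust to OD600 0.1 and spot 5 µl of fivefold dilutions. Photograph daily from day two.

Include the CCC2 parent and a plate supplemented with about 350 µM iron, where everything should grow. Choose the condition where the empty vector fails but the human pump still grows. If both struggle while the parent thrives, check pump expression. If the empty vector matches the parent throughout, restreak and confirm the deletion by PCR.

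If the window stays narrow, use liquid growth curves in the same medium, which also separate partially active variants better.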